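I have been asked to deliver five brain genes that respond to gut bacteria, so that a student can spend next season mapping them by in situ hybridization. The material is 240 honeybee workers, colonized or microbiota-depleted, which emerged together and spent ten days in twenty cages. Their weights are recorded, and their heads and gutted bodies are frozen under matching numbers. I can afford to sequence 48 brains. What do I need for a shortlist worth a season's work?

My shortlist could end up full of maturation genes. Caged agemates become nurse-like or forager-like by day 8, and that difference can involve roughly ten times as many brain genes as microbiota does. Before picking heads, I will run hexane extracts of the bodies by gas chromatography–mass spectrometry and cluster their hydrocarbon profiles with those of hive nurses and foragers. Forager-like bees should be lighter, with smaller hypopharyngeal glands. I will balance states across treatments and include state in the model. If colonization shifts state itself, I will select randomly and report adjusted and unadjusted rankings.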